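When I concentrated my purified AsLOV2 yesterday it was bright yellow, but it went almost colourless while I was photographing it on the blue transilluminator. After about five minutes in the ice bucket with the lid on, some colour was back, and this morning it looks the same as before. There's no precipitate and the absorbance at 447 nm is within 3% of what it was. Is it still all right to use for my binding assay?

Yes, it's fine to use. You saw the normal AsLOV2 photocycle: blue light makes the flavin bond to cysteine 450, which removes the yellow colour, and that bond breaks again in the dark. Recovery takes a minute or so at room temperature and considerably longer on ice, which explains the partial return after five minutes. With no precipitate and the absorbance back within 3%, there's no sign of meaningful damage.

For the binding assay, let your dark samples recover for ten minutes at room temperature and handle them under dim red light, since room lighting can partly activate them. Keep the blue light on for lit measurements, because the protein reverts quickly. If your readout uses fluorescence, choose a red dye so that the excitation doesn't switch the protein.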